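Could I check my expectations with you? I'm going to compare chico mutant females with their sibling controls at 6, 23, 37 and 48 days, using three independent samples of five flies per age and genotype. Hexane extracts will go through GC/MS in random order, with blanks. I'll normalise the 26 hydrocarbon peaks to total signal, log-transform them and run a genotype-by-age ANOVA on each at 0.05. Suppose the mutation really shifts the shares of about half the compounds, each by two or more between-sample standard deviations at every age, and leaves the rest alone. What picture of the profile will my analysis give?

Let's first see whether three samples per group is enough. The genotype main effect pools four ages, so we compare 12 samples with 12, with 16 residual degrees of freedom. A consistent shift of two standard deviations gives an expected t of about 4.9, against a threshold of 2.1. We should detect nearly every affected compound.

Could 26 tests manufacture a broad change? With about 13 unaffected compounds, we expect 13 × 0.05, or about 0.65, false genotype hits. Correlated peaks can make those cluster, but chance is very unlikely to supply anything near half the profile.

We might also worry that normalising to the total pushes unchanged compounds around. That matters for absolute amounts, but your premise is already about shares, so the increases and decreases balance among the affected compounds.

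We should therefore get a faithful picture: roughly 13 or 14 compounds with significant genotype effects, comprising essentially all the real ones and perhaps one extra. If the shifts are constant across ages on the log scale, we also expect about one chance interaction, which we shouldn't overinterpret. False discovery rate correction would tidy the list while preserving the conclusion that chico broadly changes relative hydrocarbon composition.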